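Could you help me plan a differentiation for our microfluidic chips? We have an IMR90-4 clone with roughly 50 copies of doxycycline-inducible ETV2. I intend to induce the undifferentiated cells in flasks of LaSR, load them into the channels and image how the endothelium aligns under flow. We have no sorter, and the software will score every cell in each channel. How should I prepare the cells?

The change most likely to help is to induce in plain DMEM/F12. LaSR sounds kinder to the cells, but the base medium strongly affects purity even when ETV2 is forced. With a clone like yours, expect only about a third of the cells to be endothelial after three days in LaSR, against roughly four fifths in mTeSR and over nine tenths in DMEM/F12. Your software could end up scoring mostly the wrong cells. Adding insulin alone to the plain medium also lowers purity, although how much of the gap it explains is unknown.

Labs don't all get the same result, so start with a pilot.

1. Seed wells at one nearly confluent density. Induce with doxycycline in plain DMEM/F12, DMEM/F12 plus insulin, and LaSR.
2. On day 3, count the cells and stain for CD31 and CD144. Record the double-positive fraction. Multiply it by the cells harvested and divide by the cells seeded to get the yield. If insulin reduces purity, keep it out.

If the plain medium comes out ahead, prepare the flasks as follows.

3. Seed 100,000–300,000 cells/cm² on Matrigel, aiming for near confluence the next day.
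4. Induce for three days in DMEM/F12 containing only 1 µg/mL doxycycline. At this density, expect purity above 95%. Cell numbers will fall, but resist adding supplements.
5. On day 3, replate on collagen IV in hECSR, which is human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. This is where you recover numbers.
6. Schedule chip loading around roughly three doublings, after which growth slows.

Move your flasks to plain DMEM/F12 if the pilot gives better purity and enough cells to line the channels. Otherwise, stay with LaSR.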